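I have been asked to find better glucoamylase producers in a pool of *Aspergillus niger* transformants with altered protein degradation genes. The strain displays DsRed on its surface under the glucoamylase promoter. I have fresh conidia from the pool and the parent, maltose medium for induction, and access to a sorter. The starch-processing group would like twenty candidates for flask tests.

My first thought is to sort germlings, since they pass through the nozzle. But degradation probably restricts yield only when the secretory pathway is busy, so a good clone could look ordinary that young. I need older mycelium in a sortable form, which means protoplasts.

I would have expected wall digestion to strip the reporter, yet *Trichoderma* protoplasts keep enough DsRed signal to sort. I cannot assume that for *Aspergillus*, so I will compare induced reporter protoplasts with reporter-free ones.

I will also follow the parent's secreted glucoamylase daily and harvest when it climbs steeply, since the 72 hours used for *Trichoderma* may not transfer. Then I will digest pool and parent identically in stabilized buffer, filter, and sort at low pressure, keeping samples in about 1 M sorbitol. Cells brighter than the parent go singly into sorbitol-supported regeneration medium. Sixty wells should allow for losing about two-thirds. If there is no bright tail, I will harvest later. Flask assays against a marker-matched parent and random picks will show whether sorting helped.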